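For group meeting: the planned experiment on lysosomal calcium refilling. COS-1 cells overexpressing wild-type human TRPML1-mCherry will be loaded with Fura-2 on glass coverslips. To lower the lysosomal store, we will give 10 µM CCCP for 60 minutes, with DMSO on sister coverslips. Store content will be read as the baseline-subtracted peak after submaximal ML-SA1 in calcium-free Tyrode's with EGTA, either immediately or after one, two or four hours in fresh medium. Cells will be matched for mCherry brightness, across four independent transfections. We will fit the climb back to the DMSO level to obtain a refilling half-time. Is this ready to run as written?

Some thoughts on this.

The expected result is straightforward: CCCP collapses the lysosomal proton gradient, the store falls, and the ML-SA1 peak climbs back as calcium returns. Calcium-free Tyrode's largely removes influx through surface TRPML1, brightness matching handles expression, and four transfections are reasonable replication. I am comfortable with those parts.

But could the peak after CCCP be unchanged, or even larger than the DMSO peak? A submaximal agonist response depends on how readily the channel opens as well as on how much calcium lies behind it. CCCP stresses mitochondria and can raise reactive oxygen species, and oxidants directly activate TRPML1. An hour of treatment could therefore leave your wild-type channels more responsive to ML-SA1, and a submaximal dose is exactly where that would show most. Depolarized mitochondria also take up less calcium, which could further enlarge the Fura-2 signal from a given release.

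So the store may well fall while the signal per unit of stored calcium rises. During washout, refilling would push the peak up while fading sensitization pulled it down. You could get a flat curve, an overshoot, or a convincing recovery with the wrong half-time. DMSO sisters cannot correct for this because they never experience the stress, and mCherry reports channel abundance without revealing gating. A saturating dose would help, but would leave the mitochondrial effect in place.

I would not run it as written. I am fairly confident that the readout is confounded, though less sure that the peak will actually exceed the control. Deplete the store with a brief, strong ML-SA1 pulse instead of CCCP, wash thoroughly, and follow recovery in calcium-containing medium, adding time points in the first minutes because refilling may be fast. Before calling the fit a refilling half-time, confirm depletion and recovery with a pH-corrected luminal calcium measurement that does not depend on TRPML1 opening.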